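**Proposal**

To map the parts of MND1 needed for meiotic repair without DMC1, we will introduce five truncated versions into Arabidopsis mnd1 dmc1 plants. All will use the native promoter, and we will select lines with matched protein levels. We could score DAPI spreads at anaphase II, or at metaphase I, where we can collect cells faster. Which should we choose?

**Review**

Unequal expression is the obvious worry, but matching protein levels addresses it. What concerns me is that the faster option inspects a product before it has had to perform. Defects that leave its form unchanged then go uncounted. Zinc-finger proteins, for instance, often give a perfect band on a blot and still fail to select a DNA sequence.

Your equivalent of that band is the univalent. Even without a transgene, many mnd1 dmc1 cells look intact in meiosis I, probably because cohesion ties broken pieces to their sisters. An inactive truncation could seem to work, and you would label an essential region dispensable.

Choose anaphase II, because this damage emerges as sister chromatids separate. Include early telophase II, but leave out metaphase II, when sisters are still joined. Grade fragmentation in about 50 cells per construct across several plants, alongside the untransformed double mutant, both singles and wild type. Credit a construct with full rescue only if breaks form, fragmentation falls to about the dmc1 level, and seed set approaches that of dmc1.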